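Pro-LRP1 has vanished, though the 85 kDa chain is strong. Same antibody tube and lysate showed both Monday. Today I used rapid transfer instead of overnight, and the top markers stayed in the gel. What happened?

The rapid transfer almost certainly left pro-LRP1 in the gel along with your top markers. At about 600 kDa, it moves out far more slowly than the 85 kDa chain.

1. If you kept the gel, Coomassie staining should confirm that large proteins stayed behind.
2. Rerun the lysate and return to Monday's overnight transfer. Typical wet conditions are 30 V for 16 hours at 4°C, with 10% methanol or less and 0.02 to 0.05% SDS.
3. Before blocking, check that the top markers transferred and that Ponceau stains the top of the lanes. Avoid trimming near the wells, where the precursor runs.

If it is still weak, use a fresh aliquot, heated at 70°C rather than boiled, on a 3-8% Tris-acetate gel.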